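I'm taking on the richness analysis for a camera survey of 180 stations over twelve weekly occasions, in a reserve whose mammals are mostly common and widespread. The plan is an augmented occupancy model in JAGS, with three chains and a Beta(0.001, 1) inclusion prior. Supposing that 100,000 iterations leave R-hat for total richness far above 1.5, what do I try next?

This much sampling should come close to a census. More iterations help when a sampler is making steady progress, but buy little when each move awaits a rare coincidence.

The coincidence here is probably an included but unphotographed species being assigned to none of 180 stations, the only state from which it can be dropped. I could waste weeks rerunning, or blame the cameras for collecting too little.

In this setup, it is the nearly complete surveys whose indicators crawl and whose richness R-hat is worst. So I'll first estimate the fraction missed, averaging [1 − ψ(1 − (1 − p)^12)]^180 over fitted occupancy ψ and detection p. If it is almost zero, I'll check the hyperparameters in their own right, restart from contrasting sets of indicators, and inspect every richness trace. Any sticking that remains goes into the report with the estimate.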